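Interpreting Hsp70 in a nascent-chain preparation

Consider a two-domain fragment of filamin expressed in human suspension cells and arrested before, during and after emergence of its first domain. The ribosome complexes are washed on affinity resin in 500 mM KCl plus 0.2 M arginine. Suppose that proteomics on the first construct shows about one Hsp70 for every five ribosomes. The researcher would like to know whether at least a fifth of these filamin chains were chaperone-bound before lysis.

Identify what Hsp70 is holding before calling this figure a minimum. Stringent washing removes chaperones, but it can also strip off the 40S subunit and may make bridge proteins such as eL24 into new substrates.

Compare small-subunit with large-subunit protein abundance, measure Hsp70 per ribosome at all three lengths, and map its crosslinks against both filamin and the whole ribosome. Changing occupancy with filamin contacts supports real engagement. Missing 40S, unchanging occupancy and purely ribosomal contacts suggest background, provided filamin crosslinks to something else. That outcome still does not exclude binding in cells.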